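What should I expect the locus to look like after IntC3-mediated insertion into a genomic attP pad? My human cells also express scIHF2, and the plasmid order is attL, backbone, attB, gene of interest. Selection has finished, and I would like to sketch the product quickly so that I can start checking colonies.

A quick sketch will probably use the wrong donor site or leave out the backbone, and primers based on it can make real integrants look negative. This enzyme usually pairs attP with attL and retains everything. Break your plasmid map there to get pad, attP, backbone, unreacted attB, gene, attL, pad. Test for upstream pad joined to backbone and for the gene's far end joined to downstream pad. Few settings have been examined, so check for attB insertion and backbone-free circles too, and let junction sequencing decide.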